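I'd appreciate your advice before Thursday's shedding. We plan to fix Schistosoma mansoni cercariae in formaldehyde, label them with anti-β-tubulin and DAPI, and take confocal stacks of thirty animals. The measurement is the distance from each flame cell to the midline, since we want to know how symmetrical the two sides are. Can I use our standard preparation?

Yes. The usual Proteinase K treatment causes trouble when you need synapsin or tubulin labeling in cercarial nerves. You are locating flame cells, and brief digestion gives them robust, specific β-tubulin staining, so losing neural signal costs you nothing.

Fix for 20–25 minutes, then give 5 minutes of 2 µg/mL Proteinase K in PBS with 0.5% SDS and 0.3% Triton X-100. Post-fix in 4% formaldehyde for 10 minutes, rinse and stain as you normally would. Keep the digestion in Thursday's run.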